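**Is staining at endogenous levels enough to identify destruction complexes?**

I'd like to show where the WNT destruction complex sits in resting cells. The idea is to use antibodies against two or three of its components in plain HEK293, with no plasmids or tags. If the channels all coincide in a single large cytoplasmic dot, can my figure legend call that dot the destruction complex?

**Best answer**

Add a stain for E1B-55k before writing that legend. HEK293 cells make this adenoviral protein themselves, and it drives endogenous AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies, typically one per cell. Avoiding plasmids gives you no protection against it. Labs do get different results, some seeing mainly diffuse signal, so look at your own culture.

Use 4% paraformaldehyde and then 0.1% Triton X-100, for 15 minutes each. Incubate with anti-E1B-55k (2A6) and anti-tankyrase (H-350), both 1:50, followed by secondaries at 1:500. Each incubation takes an hour at room temperature in PBS with 4% BSA. Score roughly 100 cells.

Overlap won't tell you about dependence, so also compare 40 nM E1B-55k siRNA with control siRNA at 72 hours, verifying depletion by blot. Don't judge by location, because similar bodies can overlap centrosomes and might contain real complexes.

Expect your dots to be E1B-55k-positive and most to disperse. In that case, call them "E1B-55k-dependent bodies" and make your native localization figure in a line lacking the protein.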